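The two ends of one transposon insertion can give wildly different read counts after PCR, probably because their sequences amplify and align differently. A filter demanding both ends therefore rejects real insertions, even in deeply sequenced plants.

Likewise, a PCR copy-number assay skips a gene copy carrying a variant that blocks its primer. The result is a tidy, repeatable integer that is too low. Neither method recovers everything present.

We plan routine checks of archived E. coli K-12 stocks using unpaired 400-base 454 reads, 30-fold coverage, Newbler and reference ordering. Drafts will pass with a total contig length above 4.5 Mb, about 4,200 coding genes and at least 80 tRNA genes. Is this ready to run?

The last rule demands near-complete recovery from a process that consistently loses certain sequences. Repeated tRNA loci are the counterpart of the weak junction or skipped copy, although they fail in assembly, where repeats longer than a read break contigs. Good stocks would all be rejected.

Change that rule first. Expect about 46 of 86 tRNA genes, because contig-breaking arrays tend to go missing in their entirety, together with most tRNAs in rRNA operons. Additional coverage will not rescue them.

1. Replace the minimum of 80 with a provisional window of 39–53.
2. Recentre it on the median of several trusted, identically processed drafts.
3. Align outliers to the reference before resequencing.
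4. Tolerate losses at shared repeat breaks, but follow up missing isolated tRNAs in unique sequence.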